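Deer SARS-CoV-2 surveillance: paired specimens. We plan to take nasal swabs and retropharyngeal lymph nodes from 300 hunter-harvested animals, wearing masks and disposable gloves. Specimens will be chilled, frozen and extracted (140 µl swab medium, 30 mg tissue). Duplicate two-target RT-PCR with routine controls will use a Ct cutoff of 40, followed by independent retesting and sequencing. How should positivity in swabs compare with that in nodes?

I start with what each specimen records. A nasal swab catches virus during the fairly short period of upper airway shedding. The retropharyngeal nodes drain that region and can retain viral RNA for weeks, after shedding has faded. Hunters sample deer at arbitrary points in infection, so the specimen with the longer detection window should be positive more often. Extracting 30 mg of tissue directly also compares well with taking 140 µl from a diluted swab, although host material can cause some inhibition.

Could infected people be supplying the RNA? Hunters may handle the head before any masked sampler arrives, and the nostrils are exposed. Extraction blanks would miss that contamination, and retesting the same specimen would reproduce it. To reverse the comparison, though, it would have to create more swab-only positives than there are node-only infections. That requires several actively shedding handlers each depositing enough material inside a deer's nose to be detected on two targets. With masks, gloves and a node that stays enclosed until dissection, I would expect an occasional weak positive at most. Sequencing can help resolve stronger positives, although a human-like lineage alone would not distinguish contamination from recent spillover.

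I also wonder about timing. If most deer were shot at the very start of a local outbreak, swabs could match or exceed nodes. That would take fairly synchronised infection, which is unlikely across a harvest spread over different places and dates.

So, provided the virus is circulating, I expect higher positivity in nodes than in swabs. Many swab-positive deer should also be node-positive, with an additional node-only group representing later infection and a few swab-only animals caught early. The size of the gap depends on outbreak timing, and low prevalence could leave too few positives to show it. I would read node positivity as current or recent infection, and swab positivity as the better indicator of active shedding.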